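**Tracking photosynthetic cryptophytes with 18S reads**

**Abundant cells without plastids**

Through nearly all of the spring bloom in Římov Reservoir, the most numerous microbial eukaryotes are cells that bind a general cryptophyte probe but show no plastid. Before the bloom, they make up roughly two thirds of surface eukaryotes, while plastid-bearing cryptophytes are nearly absent. The known heterotrophic lineage CRY1 accounts for few of them then, though more later. Yet most cryptophyte 18S reads are assigned to the mainly photosynthetic genera Cryptomonas and Teleaulax/Plagioselmis, and almost none to the heterotroph Goniomonas.

Total cryptophyte read shares recover the same peaks as microscopy, but two peaks look nearly equal in reads when photosynthetic biovolume shows a large one and a small one. Unlike biovolume, a read share also depends on the other eukaryotes present.

This matters whenever you drop CRY1 and Goniomonas from a time series and call the remainder photosynthetic. If the other cells without plastids contribute to those reads, you count heterotrophs as algae. Be alert when cryptophyte reads are plentiful but pigmented cells are scarce.

**What the extra cells could be**

Their identity is unknown. They may be close relatives of photosynthetic cryptophytes, whose reads receive the same genus names and survive the filter. Alternatively, they could be other flagellates that bind the probe.

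**Build the curve from plastid-bearing cells**

Preserve an aliquot in Lugol's solution with every DNA sample and keep it dark. Count and measure plastid-bearing cryptophytes in settling chambers, then plot their biovolume. This workable curve depends on neither probes nor read assignments, though it is not known to outperform filtered reads.

To count the cells without plastids too, fix another aliquot with Lugol, formaldehyde and thiosulfate. Collect it on 0.8 µm filters within 24 hours and store at −20 °C. Run CARD-FISH (fluorescence in situ hybridization with signal amplification) with the general probe CryptoB and the CRY1 probe Cry1-652. Score positive cells for plastids and express each group as a share of DAPI-stained eukaryotes.

**Check the filtered reads**

On six to eight dates from before to after your bloom, compare counts of plastid-bearing cryptophytes with reads stripped of CRY1 and Goniomonas. Express both as shares of the same taxa and size range. A gap alone does not prove hidden heterotrophs.

**Choosing a curve for your lake**

The pattern is known from that reservoir, with metagenomic reads. Run the check for other lakes, seasons and amplicon data too. If you have only reads, label the curve "cryptophyte 18S relative abundance" without calling it photosynthetic.

If filtered reads track the counts, use them for relative abundance, with occasional counts. Otherwise, take the photosynthetic curve from the counts.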